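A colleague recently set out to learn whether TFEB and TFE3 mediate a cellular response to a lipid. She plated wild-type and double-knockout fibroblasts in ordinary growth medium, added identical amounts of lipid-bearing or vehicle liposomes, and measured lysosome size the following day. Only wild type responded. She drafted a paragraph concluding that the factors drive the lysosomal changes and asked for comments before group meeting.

Most people would begin with identical doses too, and then add a rescue. Neither shows that the factors act after the lipid enters. Even without starvation, these knockouts can take up less from the medium, accumulating less dextran and no detectable added cholesterol from liposomes. Her cells may have escaped the response by never receiving the stimulus, and rescue might simply restore uptake. Not every lab finds this defect, so she should look for it in her own cultures.

The essential revision is to measure the lipid inside the cells. She should vary dose and time, sampling early and going higher in the knockout while watching for vehicle toxicity. After washing, she should express cargo per milligram of protein and subtract the vehicle value. Imaging should confirm that it reaches lysosomes. Albumin uptake and receptor levels are unreliable substitutes.

She can then pick concentrations that give both lines the same loads and plot response against remeasured load. One curve suggests that delivery explains her result, whereas two support a later role. If the loads cannot be made to overlap, her paragraph should leave that role open.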